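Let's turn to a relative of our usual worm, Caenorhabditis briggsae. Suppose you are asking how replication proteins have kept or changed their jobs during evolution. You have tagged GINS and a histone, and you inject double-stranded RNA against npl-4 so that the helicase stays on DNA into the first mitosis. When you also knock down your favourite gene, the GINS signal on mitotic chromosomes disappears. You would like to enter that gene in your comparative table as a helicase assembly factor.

Before you do, think about SLD-2 in C. elegans. Take it away and you get that same picture, yet GINS is recruited in S phase. What fails is activation. Perhaps idle helicases fall apart, but nobody has proved that. So mitosis can't tell you which step broke.

You have to look just after meiosis II. The chromosomes are still condensed, and unwinding is what opens them quickly. Break either step and they stay compact, so you can see what is bound. This only works if replication starts on condensed chromosomes, so check that in briggsae, beginning with whether cdc-45 knockdown delays their opening.

Now knock down your gene, leaving npl-4 alone. Alongside it, run untreated animals, cdc-45 RNAi as your assembly failure, and an mcm-10 deletion, validated in this species, as your slow activation. Find the polar body and film the female pronucleus beside it as meiosis ends. Once it's migrating, you're too late. Time the opening, compare GINS on chromosomes with the nucleoplasm, and let the controls set your thresholds.

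Here is what to remember. Late opening with no bound GINS means assembly failed, assuming normal licensing and nuclear GINS. Late opening with lingering GINS suggests activation failed.

For that second answer, confirm that CDC-45 is bound, remembering that mCherry can weaken it. Expect less EdU incorporation, as with either defect. A strong block should leave TIM-1 unrecruited and RPA foci rare compared with rnr-1 RNAi. Ask, too, whether your protein needs assembled CMG to bind, as known activators do.

And if you see nothing? Tag the gene with GFP, target the GFP, watch the signal vanish, and use red reporters. Try the mcm-10 background for redundancy, and watch AB divide. Finally, if your protein is essential for assembly, any later job in activation stays hidden.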